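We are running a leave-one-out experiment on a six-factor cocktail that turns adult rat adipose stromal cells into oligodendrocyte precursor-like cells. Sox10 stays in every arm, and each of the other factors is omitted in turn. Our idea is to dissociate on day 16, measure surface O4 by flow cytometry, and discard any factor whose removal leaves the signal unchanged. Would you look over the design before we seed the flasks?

Every arm retains Sox10, which is sufficient for O4 and cell division without full conversion. You could therefore discard an essential partner. Day 16 also precedes the first converts, expected at three to four weeks, and dissociation erases their shape.

Seed imaging plates, including full-cocktail, Sox10-only and empty-vector arms. Keep expression on in serum-free medium with EGF, bFGF and PDGF-AA, and fix near weeks four and six.

Stain nuclei and myelin-associated glycoprotein (MAG), which is initially absent and rises early during this conversion. Avoid CNPase, O1, MBP and MOG, as the stromal cells already carry them. Set the MAG gate on empty-vector wells and verify that Sox10-only cells rarely pass it.

Scan complete wells and compute 100 × MAG-positive cells with small somata and branches / intact nuclei. A factor matters if omitting it pulls this value toward the Sox10-only level. Record colonies and Sox10-positive fractions to help spot growth effects.

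The supporting evidence is from a single laboratory, so verify your reduced cocktail by axon ensheathment, Schwann cell markers and two weeks of transgene withdrawal.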